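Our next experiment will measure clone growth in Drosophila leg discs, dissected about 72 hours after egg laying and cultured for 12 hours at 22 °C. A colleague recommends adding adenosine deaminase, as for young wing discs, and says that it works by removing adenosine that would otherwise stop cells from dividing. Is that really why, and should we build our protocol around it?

That explanation is possible, but it has not been shown in these cultures. The recommendation comes from bench experience with young wing discs, where better handling or a different medium batch could also account for the improvement.

You can derive a useful test without knowing the mechanism. A clone growing at rate r follows V₂ = V₁ exp[r(t₂ − t₁)], so r = ln(V₂/V₁)/(t₂ − t₁). That rate can depend on the larvae, the handling, the medium and the supplement. Comparing new cultures with old ones changes all four. To isolate the supplement, hold the first three fixed.

Divide sibling leg discs between 8.3 ng/ml adenosine deaminase and vehicle, using one batch of long-term medium and identical handling. Leave out methoprene, which did not visibly benefit young wing discs. Do this on two days, and compare hourly rates at 8–12 hours.

If both groups stall, review enzyme activity and dose, dissection damage, mounting, light and base medium. If both thrive, the enzyme is optional. If the treated leg discs grow better, write it into your protocol.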